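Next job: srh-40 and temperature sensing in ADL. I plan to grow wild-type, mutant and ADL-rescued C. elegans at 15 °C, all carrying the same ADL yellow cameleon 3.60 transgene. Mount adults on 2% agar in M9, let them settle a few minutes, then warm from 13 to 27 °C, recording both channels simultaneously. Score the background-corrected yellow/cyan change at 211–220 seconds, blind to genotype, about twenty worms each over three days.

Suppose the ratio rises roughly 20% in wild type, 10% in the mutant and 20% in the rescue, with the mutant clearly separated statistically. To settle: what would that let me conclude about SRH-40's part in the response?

If this result misled you despite a clean rescue, the fault would probably lie in converting ratio to calcium. Warming can alter the two fluorophores' brightness and the indicator's calcium binding, so some of the rise could be optical. But all three strains carry the same sensor through the same ramp. To produce your pattern, the artefact would have to halve in the mutant and recover with ADL rescue, which is implausible. It could contribute to the remaining 10%, but it would not explain the gap.

A subtler possibility is that the mutant has higher resting calcium, which shrinks the fractional change and is also corrected by rescue. Halving the response would require a substantial baseline shift. Nothing here suggests one, and your starting ratios will let you check.

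You could conclude that SRH-40 is needed for ADL's full calcium response to warming under these conditions, and that expressing it in ADL is sufficient to restore that response, supporting a cell-autonomous role. I would not say it supplies exactly half, since the sensor is nonlinear and the residual may include a thermal offset. Showing that SRH-40 itself senses temperature would take further evidence, such as conferring warmth responses on an otherwise insensitive cell.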